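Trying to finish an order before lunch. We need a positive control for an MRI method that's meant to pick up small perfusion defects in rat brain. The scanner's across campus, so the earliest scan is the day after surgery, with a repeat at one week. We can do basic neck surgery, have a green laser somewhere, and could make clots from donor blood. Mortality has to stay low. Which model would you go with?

I'd go with permanent microspheres injected into the internal carotid. They need only neck surgery and cannot dissolve, so they will still be in the brain at both scans. Small homemade fibrin clots can clear completely from rat brain within a day, leaving you unable to interpret a negative scan.

1. Order fluorescent polystyrene microspheres of about 45 to 50 µm, PE-10 or similar fine tubing, 5-0 or 6-0 silk, microvascular clips and Tween 20. Fluorescence lets you check the MRI against bead locations afterward.
2. Pilot roughly 300 and 600 spheres in two or three rats each, suspended in 0.2 mL of saline with 0.01% Tween. Wash out any preservative first. Mortality rises with dose, so use the lowest that gives visible lesions.
3. Under anesthesia with analgesia, cannulate the external carotid stump and temporarily occlude the pterygopalatine artery so the beads reach the brain. Resuspend just before injecting, deliver over about a minute, flush gently, and restore carotid flow. Settled beads are a common cause of failure, and air bubbles cause infarcts of their own.
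4. Include a vehicle-injected sham, and add diffusion and T2 imaging at day one and T2 at one week. Monitor weight and neurological signs closely for 48 hours, with soft food and fluids available.

The catch is that lesions fall unpredictably, and collateral flow can shrink the perfusion defects even though the beads remain. Some will also be smaller than your voxels, so confirm them in the pilot before committing the cohort. Treat day one as your main positive control, since vessels can push 15 to 25 µm beads out through their walls over a week. That is less certain for larger beads, so check their position in pilot sections after intravenous lectin.

If you need one lesion at a known location, choose photothrombosis instead. It has very low mortality, and typically uses 10 to 20 mg/kg intravenous rose bengal with a 2 mm spot of 532 nm light through thinned skull for 10 to 20 minutes. You'd need a stereotaxic frame and a check of the laser's output, and its leaky vessels can complicate contrast-based perfusion measurements. Rose bengal is cheap, so add it to today's order as your fallback.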